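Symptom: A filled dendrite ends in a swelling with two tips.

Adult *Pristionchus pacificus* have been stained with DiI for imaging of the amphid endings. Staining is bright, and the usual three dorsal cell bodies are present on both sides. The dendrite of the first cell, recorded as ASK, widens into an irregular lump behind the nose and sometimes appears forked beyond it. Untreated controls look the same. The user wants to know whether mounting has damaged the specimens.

Likely cause: This is the normal ending of the putative ADF, which bears two cilia on a bulbous base. The row resembles ASK, ADL, ASI of *C. elegans*, but here ADF apparently takes up DiI while ASI does not. The probable order is ADF, ASK, ADL.

Remedy: Check the labels before changing the mounting procedure.

1. Locate the axon that skips the amphid commissure and branches dorsally and ventrally after entering the nerve ring laterally. It belongs to ADL and is your strongest evidence.
2. Confirm with DiO, which marks only the last cell of this row, plus ASJ more ventrally.
3. Rename the cells by counting forward from ADL. If reporters are available, expect *Ppa-odr-3* in the middle cell and *Ppa-odr-7* in the first.
4. Reinspect the swelling. It should lie roughly 14 µm behind the nose tip, although you should calibrate this on controls. Bundling can hide the second cilium.

Limits: The ADF assignment is provisional and says nothing about function. Dauers may fill differently and need their own map.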